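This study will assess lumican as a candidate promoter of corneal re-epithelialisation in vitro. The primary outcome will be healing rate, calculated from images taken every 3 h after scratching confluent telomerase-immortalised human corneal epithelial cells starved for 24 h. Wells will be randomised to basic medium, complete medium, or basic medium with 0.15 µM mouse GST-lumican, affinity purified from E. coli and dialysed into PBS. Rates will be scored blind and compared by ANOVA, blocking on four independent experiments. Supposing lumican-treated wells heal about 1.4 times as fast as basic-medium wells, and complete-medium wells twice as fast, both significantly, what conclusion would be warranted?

The informative comparison is between lumican-treated and basic-medium wells, with complete medium showing that the starved cells can still respond. Randomisation, blind scoring and blocking make a significant 1.4-fold increase credible, leaving the question of which part of the added preparation produced it.

The GST tag is one possibility, since there is no GST-only arm. To overturn the reading, roughly 4 µg/ml of GST would have to supply most of a 40% acceleration. GST is a soluble intracellular enzyme with no established role as an epithelial motility signal, and it is ordinarily inert as an extracellular control at such concentrations. Lumican, by contrast, is a corneal matrix protein with a plausible role in adhesion and migration. The tag is not formally excluded, but it is an unlikely explanation.

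Bacterial carryover is another possibility, because dialysis removes elution glutathione but does not reliably remove endotoxin. However, corneal epithelial cells generally respond weakly to endotoxin, particularly without serum accessory proteins, so contamination is also unlikely to account for the whole effect. Equimolar GST purified in the same way would be an economical follow-up addressing both points.

The warranted conclusion is that recombinant mouse GST-lumican at 0.15 µM accelerates scratch closure in these human corneal epithelial cells by about 40%, supporting lumican as a candidate promoter of re-epithelialisation in vitro. Its gain over basic medium is about 40% of the gain produced by complete medium, and its absolute rate is about 70% of the complete-medium rate. Lumican is the likeliest active component, although the result should be reported for the fusion protein tested. The assay measures overall closure, so it does not separate migration from proliferation or establish efficacy in vivo.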